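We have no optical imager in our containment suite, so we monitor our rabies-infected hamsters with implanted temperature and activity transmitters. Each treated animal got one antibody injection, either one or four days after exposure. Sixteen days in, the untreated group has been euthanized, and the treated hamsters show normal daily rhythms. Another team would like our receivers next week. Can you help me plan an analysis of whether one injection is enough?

Keep the receivers if you can, and certainly keep the hamsters under observation for months. Normal telemetry, like a clear early brain scan, cannot distinguish lasting control from delayed disease. Neither can surviving longer than untreated animals. Despite a working immune system, virus can break through two to three weeks after an injection, and fatal illness can arrive more than two months after exposure.

Continue daily clinical checks with humane endpoints. Plot a Kaplan–Meier curve for each injection day, and claim survival only through the last day observed. Earlier treatment generally wins in mice, though perhaps not always, so do not pool the groups.

Use serial serum samples to estimate half-life, then plot 0.5^(days since dosing/half-life) alongside each trace to show the fraction of antibody left. At the end, examine brain, spinal cord and inoculation-site tissue by quantitative RT-PCR.

These expectations come from mice, and even there labs get inconsistent results. Use your extended follow-up to check them in hamsters. Nothing here supports delaying prophylaxis in people.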